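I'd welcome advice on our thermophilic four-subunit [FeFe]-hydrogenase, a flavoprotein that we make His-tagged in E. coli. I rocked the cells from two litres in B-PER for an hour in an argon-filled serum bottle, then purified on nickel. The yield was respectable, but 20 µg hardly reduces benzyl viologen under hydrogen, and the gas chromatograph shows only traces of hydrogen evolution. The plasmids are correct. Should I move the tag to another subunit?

Change the lysis first. Detergent extraction can cost such complexes well over 90% of their activity while still giving purifiable protein. Sonicate a fresh pellet, kept ice-cold, in buffer with 1 mm-scale care for temperature and these additives: 1 mM DTT and 2 mM FMN. Include both, since the evidence covers one enzyme and does not separate detergent damage from oxidation or cofactor loss. You can give up the sealed bottle, because nitrogen-saturated buffers and argon flushing can provide enough protection. Then remeasure activity per milligram in extract and eluate. If your resin allows, also test with and without fresh dithionite, which reportedly helps some hydrogenases last.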